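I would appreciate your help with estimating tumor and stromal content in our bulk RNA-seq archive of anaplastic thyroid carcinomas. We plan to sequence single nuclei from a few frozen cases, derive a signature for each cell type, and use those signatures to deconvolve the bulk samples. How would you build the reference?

A reference built on default filters could underrepresent the cancer and assign its expression to fibroblasts. High-mitochondrial nuclei dominate some anaplastic thyroid samples and include likely malignant cells, which the usual 5% threshold removes.

Admit nuclei with up to 50% mitochondrial UMIs. That figure hasn't been weighed against stricter choices, but it retains the population. Recluster those nuclei separately, checking genes detected, intronic content and multiple lineage markers. Exclude only unidentifiable profiles short of both genes and intronic reads, then build your signatures from all the remaining nuclei.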